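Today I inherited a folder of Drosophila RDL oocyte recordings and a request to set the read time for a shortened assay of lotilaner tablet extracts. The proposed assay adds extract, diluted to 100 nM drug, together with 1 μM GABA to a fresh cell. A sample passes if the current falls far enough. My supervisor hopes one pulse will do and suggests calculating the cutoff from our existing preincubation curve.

The proposed reading falls on the receptor's very first contact with lotilaner, at low GABA. Under those conditions this allosteric antagonist raises the peak to around 130% of control. A good sample would fail. Merely relaxing the cutoff to allow for slow binding won't help, because the current moves in the opposite direction.

Later peaks should settle around 70%, so the second pulse is my earliest candidate. Even there, the preincubation curve would demand too much, since it predicts only about a third of the current remaining.

Before fixing a cutoff, I need to do the following with reference compound.

1. I'll check against a GABA concentration-response curve that 1 μM is around EC10 or lower, where desensitization is small and increases are visible.
2. I'll keep only recordings from previously unexposed cells with five stable 30-second control pulses at one-minute intervals, and collect more if necessary.
3. I'll require two to five further pulses on that schedule, with drug and GABA arriving simultaneously.
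4. I'll divide each peak and end current by its counterpart in the last control pulse and multiply by 100. Pulses must stay separate, as averaging the first two peaks would make an active sample look blank.
5. I'll run fipronil, which should inhibit on pulse one, and chirally pure inactive enantiomer, which should stay within about 10% of control. Validating with fipronil alone would falsely reassure us about a single-pulse assay.
6. I'll keep potency measurements in other cells, using about 75 seconds of preincubation per concentration and GABA near EC50.

Then I can base the cutoff on the reference compound's spread at the chosen later pulse. The expected percentages have thin support, so our own recordings must set the limits. Any change of drug, receptor or concentration will mean checking again.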